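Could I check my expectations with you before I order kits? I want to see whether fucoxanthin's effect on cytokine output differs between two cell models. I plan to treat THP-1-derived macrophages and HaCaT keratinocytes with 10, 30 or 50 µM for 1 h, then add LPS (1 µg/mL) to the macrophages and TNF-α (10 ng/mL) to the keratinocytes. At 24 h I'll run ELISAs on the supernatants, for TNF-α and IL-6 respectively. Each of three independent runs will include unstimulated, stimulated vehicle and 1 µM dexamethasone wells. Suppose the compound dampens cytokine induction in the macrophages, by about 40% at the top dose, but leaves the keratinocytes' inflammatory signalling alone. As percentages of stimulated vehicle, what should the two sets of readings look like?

Each reading begins with living cells secreting cytokine, so cell loss could imitate suppression. To produce a 40% fall alone, fucoxanthin would have to remove roughly that share of secreting capacity while the cytokine was being made. It can slow growth or reduce viability at tens of micromolar, but differentiated THP-1 cells barely divide and release much of their TNF-α within the first several hours. Near-confluent HaCaT cells also respond early, so slower growth or modest late toxicity should shift the totals only a little. A viability reading on the same wells would confirm this at 50 µM.

The cytokine then accumulates in the medium, where uptake and degradation should affect treated and vehicle wells similarly. The TNF-α added to keratinocytes travels with their supernatant but is not detected by an IL-6 ELISA, while the macrophages' TNF-α is all their own. Fucoxanthin also travels along and absorbs near 450 nm, but it is washed away before colour develops.

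The macrophages should therefore read about 60% of stimulated vehicle at 50 µM, with the lower doses probably between that and 100%. Keratinocyte IL-6 should stay near 100% throughout. Unstimulated wells should be lower in both models, and dexamethasone should reduce induction, probably more strongly in the macrophages.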